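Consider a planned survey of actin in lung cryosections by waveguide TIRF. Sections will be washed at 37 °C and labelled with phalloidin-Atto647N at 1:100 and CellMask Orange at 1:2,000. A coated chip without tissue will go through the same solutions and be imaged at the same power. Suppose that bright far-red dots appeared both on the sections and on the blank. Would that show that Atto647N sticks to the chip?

The control removes the specimen but keeps the reagents together. Such a control can show that a signal needs no specimen, but it cannot assign the signal to one ingredient, because an effect of the combination would look just the same.

Here the dots would carry the colour of Atto647N, yet both chips would also have met CellMask. Blaming the fluorophore would lead us to buy another conjugate, keep the mixture, and go on overcounting actin.

The inference fails, and the likelier explanation is the pairing. Phalloidin with CellMask leaves dense spots on waveguides whether it carries Atto647N or Atto565, while phalloidin alone does not. How this happens is unknown.

The informative comparison is a section with phalloidin alone against one with both stains, under identical settings. The dots should be confined to the second, and if they are not, another cause must be sought. For the survey itself, stain adjacent sections on separate chips that share no liquid. Measure actin on the phalloidin chip, and record membranes on the other after illuminating through the waveguide until the background from chip-bound CellMask stops declining.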